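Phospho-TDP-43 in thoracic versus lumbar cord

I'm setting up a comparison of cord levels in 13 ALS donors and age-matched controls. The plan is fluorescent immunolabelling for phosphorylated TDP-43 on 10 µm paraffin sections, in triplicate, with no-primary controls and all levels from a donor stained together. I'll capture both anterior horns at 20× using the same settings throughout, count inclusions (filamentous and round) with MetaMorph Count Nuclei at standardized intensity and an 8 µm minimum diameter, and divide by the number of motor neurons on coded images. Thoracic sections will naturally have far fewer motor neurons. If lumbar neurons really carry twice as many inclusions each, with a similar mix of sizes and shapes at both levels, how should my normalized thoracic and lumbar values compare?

I'll picture an inclusion inside a motor neuron. After death it waits through cooling, removal and fixation, but it is an insoluble aggregate whose phospho-epitopes generally survive this well. Thoracic and lumbar inclusions share the donor's postmortem delay and staining run, so I see little reason for either to change preferentially.

Next it is sliced and presented to software that expects nuclei. A thin skein may be missed or split, while a small round inclusion falls below 8 µm. That alters absolute counts, but erasing a twofold difference would require detection to be twice as efficient in thoracic cord. With similar sizes and shapes and fixed settings, those errors should largely cancel.

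Could something else be counted in its place? Lipofuscin or glial inclusions would weigh more heavily where there are fewer neurons to divide by. However, the size cutoff excludes many glial profiles, lipofuscin tends to scale with neuron number, and the no-primary sections and control donors will expose substantial background.

Finally, its host neuron enters the denominator. Larger lumbar neurons appear in more sections, slightly lowering their apparent inclusions per neuron. I'd roughly estimate a 10 to 25% effect, which could soften the contrast without removing it. Sparse thoracic neurons otherwise mainly add noise.

I expect the normalized thoracic values to be about half the lumbar values, perhaps a little above half, with controls near zero. Dividing by neuron number appropriately handles the smaller thoracic population. I'd sum inclusions and neurons across each level's triplicates before dividing, then compare levels within donors.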